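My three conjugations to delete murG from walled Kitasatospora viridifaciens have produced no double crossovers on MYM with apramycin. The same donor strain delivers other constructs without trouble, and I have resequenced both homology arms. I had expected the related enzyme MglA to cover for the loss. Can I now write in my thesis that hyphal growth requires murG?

Such blanks arise when cells cannot establish a deletion on the selection medium, even though the finished mutant would grow there normally. Having MglA does not prevent this, so do not call murG essential yet.

Repeat the selection on L-phase medium (LPMA), which contains 20% sucrose, and stay on it through restreaking and the second crossover. Confirm by sensitive PCR that no intact murG remains. Only then transfer promptly to MYM and assess hyphal growth. The evidence is qualitative and the mechanism unknown, so run MYM selection alongside as your own check.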